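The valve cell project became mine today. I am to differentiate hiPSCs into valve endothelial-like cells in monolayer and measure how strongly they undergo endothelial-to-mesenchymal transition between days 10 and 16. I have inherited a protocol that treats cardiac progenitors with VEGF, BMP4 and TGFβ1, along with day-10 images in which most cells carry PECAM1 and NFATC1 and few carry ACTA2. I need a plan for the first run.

The answer will be a difference between induced and uninduced wells, so what matters most is whether the uninduced cells are still endothelial at the end. My images cannot tell me. Cultures made this way can look clean and then lose both markers within six days, probably because BMP4 and TGFβ1 themselves encourage the transition. I would then underestimate induction. With no proof that the inherited cells last, I will start again and specify with VEGF only.

First I will make progenitors with Wnt3a and BMP4, followed by FGF2 and BMP4. On day 4, they go onto Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, plus 10 µM Y27632 for one day. I will renew the E6 and VEGF every other day until day 10, leaving out BMP4, TGFβ1 and FGF2. About 85–90% should be positive for each of GATA4, PECAM1 and NFATC1. I will measure that by flow cytometry, since other progenitor protocols can yield far less.

At day 10, I will save a baseline sample. Controls continue in the full 100 ng/mL VEGF, as lower doses are unproven. Induced wells get E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead of VEGF.

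At day 16, I will compare both groups with the baseline. Controls must retain cobblestone morphology, PECAM1 and nuclear NFATC1, with no marked increase in COL1A1, POSTN, CDH2 or TWIST1. If we sequence, they should group with day-10 cells, away from induced ones. I expect ACTA2 in around 15% of control cells and about half of induced cells.

Support for this recipe is limited to one line through day 16, and experience elsewhere is mixed, including on when drift starts. I will therefore stain uninduced wells along the way and repeat the endpoint comparison for every line I use.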